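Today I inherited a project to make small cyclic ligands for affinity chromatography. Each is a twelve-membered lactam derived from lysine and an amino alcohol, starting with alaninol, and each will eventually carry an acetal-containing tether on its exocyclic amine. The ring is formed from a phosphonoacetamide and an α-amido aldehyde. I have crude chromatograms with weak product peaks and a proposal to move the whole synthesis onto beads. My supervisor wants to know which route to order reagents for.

Before choosing beads or flasks, I need a chain that closes well. With both amides left as NH, I should expect mediocre yields. The fix is a removable 2,4-dimethoxybenzyl group, Dmb, specifically on lysine's ε-nitrogen.

Buying N-Dmb alaninol looks easier and would put a bend in the center. It would also park the bulk right beside the aldehyde, where it can prevent any ring from forming. Hindrance is the presumed reason. Support for that is limited, though I could test both isomers on a few milligrams.

Would beads help? A dimethoxybenzyl-type linker on the ε-nitrogen allows closure, but dimer could make up a third to a half of what I recover. My acetal also would not tolerate strong acid cleavage. I will work in solution and attach the tether last.

First comes the operation that fixes the position. Nα-Cbz-lysine, chosen because Boc hampers closure, gets 1.3 equivalents of 2,4-dimethoxybenzaldehyde with acetic acid and NaBH₃CN in methanol. After a night at 40 °C, I filter off the product. That same nitrogen then receives its acyl group from 2 equivalents of diethylphosphonoacetyl imidazolide, with Na₂CO₃ in water and dioxane. PyAOP and DIPEA join the acid to ordinary, unprotected alaninol.

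On closure day, I give the alcohol 90 minutes with 1.2 equivalents of Dess–Martin reagent in dichloromethane and wash with thiosulfate and bicarbonate. A syringe pump delivers the crude product over two hours into 2.2 equivalents of Zn(OTf)₂, 1.2 of TMEDA and 4 of triethylamine in THF. It then sits stirring overnight, at room temperature and roughly 5 mM.

Mass spectrometry must show monomer, and the alkene protons should couple at around 15 Hz. If so, Cbz and Dmb come off together in TFA/thioanisole (9:1, 50 °C, four hours). Once the acid is gone, I can add the tether.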